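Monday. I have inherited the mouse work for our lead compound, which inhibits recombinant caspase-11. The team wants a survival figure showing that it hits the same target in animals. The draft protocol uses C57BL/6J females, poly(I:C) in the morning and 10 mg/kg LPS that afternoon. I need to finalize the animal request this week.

What else could rescue these mice? Blocking TLR4 could, because priming induces caspase-11 without necessarily making death independent of TLR4. I will request wild-type, *Tlr4*−/− and *Casp11*−/− animals for a primed pilot around 25 mg/kg LPS in PBS, a starting point drawn from just one colony. I want the lowest dose at which *Tlr4*−/− mice, watched past 48 hours, reliably reach humane endpoints while *Casp11*−/− mice keep an edge. Perhaps only a quarter of those will live. Reducing the dose to improve that fraction would risk making our figure ambiguous.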